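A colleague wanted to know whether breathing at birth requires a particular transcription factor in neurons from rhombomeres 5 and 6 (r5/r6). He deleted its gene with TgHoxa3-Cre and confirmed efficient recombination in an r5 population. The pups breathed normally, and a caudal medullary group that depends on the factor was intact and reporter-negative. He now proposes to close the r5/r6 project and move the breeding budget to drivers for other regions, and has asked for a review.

Caudal r6 escapes recombination in TgHoxa3-Cre mice, so any neurons born there still have the gene in these mutants. An entire population needed for breathing could have been spared. His control speaks only for r5, and closing the project would be premature.

The priority is to repeat the deletion with MafB-Cre, whose domain includes r5 and all of r6. He should count the medullary group and attend the births with humane endpoints agreed, since these pups may fail to breathe.

He should also put both drivers and Egr2-Cre separately onto one reporter. At around E11.5, the Egr2-Cre r5 stripe will show where r6 begins, letting him measure each domain's caudal limit. This matters because the reported boundaries rest on little evidence.

If only MafB-Cre labels and eliminates the group, caudal r6 is its likely source, provided he excludes late Cre expression in those neurons. If the group and breathing remain normal after verified deletion throughout r5/r6, he has good grounds to move the budget.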